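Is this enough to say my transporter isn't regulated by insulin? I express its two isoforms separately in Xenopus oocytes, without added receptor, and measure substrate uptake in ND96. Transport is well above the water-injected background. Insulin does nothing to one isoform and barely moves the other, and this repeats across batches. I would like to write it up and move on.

Not yet, because ND96 can give very repeatable false negatives. Its 2 mM K⁺ keeps endogenous insulin responses small, and your silent isoform could even have the bigger fold response without it. Unless transport needs external K⁺, omit the KCl, raise NaCl to 98 mM, and use that for both pretreatment and uptake. Run it beside ND96, with no-insulin and water controls for each. Report background-corrected differences as well as ratios, since basal uptake may change differently for each isoform. A positive result shows the transporter can respond, though not how strongly in vivo.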